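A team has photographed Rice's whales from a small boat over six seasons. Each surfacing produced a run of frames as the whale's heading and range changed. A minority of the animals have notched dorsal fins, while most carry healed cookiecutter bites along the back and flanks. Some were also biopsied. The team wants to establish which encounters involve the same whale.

The selection rule follows from how each mark becomes visible. A notch belongs to an outline, which foreshortens as the whale turns, so fins are best compared broadside. A healed bite is a depression, and it may stand out more from an oblique position, probably because its walls are shaded unevenly. One surfacing can thus yield its best fin picture and best scar picture at different moments. Screening both by the fin rule risks entering one whale twice.

It follows that readability should decide retention. Keep legible detail at any angle or range, with or without the fin, along with clear pictures of unmarked whales. Sort by surfacing and then individual, and take the best frame for each body region, side, and angle.

Blur and weak contrast damage both kinds of mark, so they form the basic grade. Let F be focus, scored 1 for excellent, 4 for moderate, or 9 for poor. Let C be contrast, scored 1 for ideal, 3 for reasonable, or 9 for poor. The body grade is F + C, where 2–4 is excellent, 5–7 good, 10 fair, and 12 or more poor.

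Outlines need two further terms. Angle A is 1 for perpendicular, 2 for slight, or 9 for oblique. Fin visibility V is 1 for complete or 8 for obstructed. The fin grade is F + C + A + V, where 4–6 is excellent, 7–9 good, 10–11 fair, and 12 or more poor. A flawless oblique frame earns 2 for the body but 12 for the fin, which is why the fin grade must never eliminate scar photographs.

Tabulate view, mark type, location, and scar count. Accept matches when two examiners agree on at least one conspicuous feature, with multiple body marks for plain fins.

The oblique advantage is only qualitative, and scar loss rates are unknown. Trace known scars through surfacings to find your limits, match a subset with and without oblique frames, compare identities with genotypes, and check scar persistence on notched whales.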